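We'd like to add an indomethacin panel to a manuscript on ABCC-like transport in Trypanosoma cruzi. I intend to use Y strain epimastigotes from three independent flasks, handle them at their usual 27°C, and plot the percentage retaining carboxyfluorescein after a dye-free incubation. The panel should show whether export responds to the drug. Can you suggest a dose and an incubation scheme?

Each percentage in that panel will come from cells crossing a brightness threshold. Carboxyfluorescein diacetate enters the parasite, esterases release the fluorescent dye, and export dims the cell again. Indomethacin registers only when it keeps a cell bright enough to fall inside the retaining gate.

In your strain, few epimastigotes cross that line at 27°C, so your planned panel could make a real response look negligible. About three to eight times as many cross it at 37°C. Move both loading and efflux to 37°C, and run a portion of each flask at 27°C alongside.

Use 600 µM indomethacin throughout, avoiding 900 µM, which is toxic over 24 hours. Give the cells half an hour with 5 µM dye precursor in glucose-containing RPMI, wash, and give them another half hour in RPMI without dye. Each temperature needs its own vehicle control for gating. Add 200 µM MK-571 in separate tubes as a positive control, and stain all warm samples for dead cells.

Build the panel around 37°C, with the growth-temperature values beside it.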